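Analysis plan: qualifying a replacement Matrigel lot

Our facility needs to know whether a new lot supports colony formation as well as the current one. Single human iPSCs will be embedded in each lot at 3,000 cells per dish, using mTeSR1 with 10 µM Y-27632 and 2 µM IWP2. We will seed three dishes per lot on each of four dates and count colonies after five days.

Seeding will follow the existing procedure. Colony counts can be misleadingly low when isolated cells are embedded in a medium without albumin, such as Essential 8, and given only Y-27632 for protection. That is the setting in which adding 1% serum albumin is useful. These cultures use mTeSR1, which already contains albumin, so the cells receive both components and no addition is planned. Findings on supplementation are mixed between laboratories in any case, and the operator should confirm adequate survival by checking the current lot's counts against facility records.

For every dish, efficiency is the colony count divided by 3,000 and multiplied by 100. Both lots will receive cells from the same suspension on each date, and dishes will be coded before counting. We will average the three dishes, calculate the ratio of new lot to current lot for each date, and summarise the four ratios as a geometric mean with a confidence interval. The new lot will pass if the lower bound exceeds an acceptance limit agreed before seeding.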